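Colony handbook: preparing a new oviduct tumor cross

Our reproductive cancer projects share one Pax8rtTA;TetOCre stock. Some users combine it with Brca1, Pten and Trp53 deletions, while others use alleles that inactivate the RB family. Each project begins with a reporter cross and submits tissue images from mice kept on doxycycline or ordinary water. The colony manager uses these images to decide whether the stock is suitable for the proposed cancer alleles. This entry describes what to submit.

Reporter images arise from a permanent DNA change, so they mark every cell that has recombined, along with its descendants. They tell you nothing about organs left in the carcass. In this line, thymic epithelium can recombine without doxycycline while the oviduct remains unlabeled, so a submission limited to familiar Pax8 sites is incomplete.

1. **Choose organs with your alleles in mind.** Cover expression sites, known leak sites and places where the mutation could cause disease. RB projects need thymus, oviduct and ovary first, then uterus and kidney. Disabling the whole RB family can enlarge the thymus enough to suffocate a mouse in about two months.
2. **Set up two age-matched groups of about six.** Give one 2 mg/mL doxycycline in its water for two weeks to induce the oviduct. Never expose the other, because even brief induction leaves a lasting label.
3. **Dissect both groups identically.** Submissions must include untreated thymus, since treated thymus alone cannot tell leak from drug-induced activity.
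4. **Report labeled keratin-positive cells over total keratin-positive cells in thymic sections.** Most cells in the organ are thymocytes, which would mask the signal.
5. **Give each organ its own verdict.** Expect a negative ovarian surface, an oviduct that labels only on treatment, and a thymus that labels regardless. Outside documentation is slight, so measure this yourself.
6. **Follow thymic labeling with a small trial of your actual genotype.** Reporter mice cannot predict overgrowth. Include treated and untreated animals, observe breathing, and compare thymus weight and histology with Cre-negative littermates through your planned endpoint. Overgrowth is not expected with Brca1, Pten and Trp53 deletion, although immune effects have not been tested.
7. **Redesign if the thymus overgrows.** Finish earlier, validate an Ovgp1-based Cre, or graft oviduct organoids recombined in culture into the ovarian fat pad. Weaker doxycycline leaves the cause untouched.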